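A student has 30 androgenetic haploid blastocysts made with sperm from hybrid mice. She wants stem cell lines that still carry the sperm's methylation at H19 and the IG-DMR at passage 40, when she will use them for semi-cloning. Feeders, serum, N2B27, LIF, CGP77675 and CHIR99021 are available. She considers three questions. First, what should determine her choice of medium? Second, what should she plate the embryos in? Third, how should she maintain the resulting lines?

First, these cells need serum to become established, yet prolonged growth in serum medium erodes their paternal imprints, even with these inhibitors. Her choice must therefore depend on the stage.

Second, she should plate zona-free blastocysts on feeders in DMEM with 15% serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Serum-free outgrowths fail to passage.

Third, after one or two passages she should change permanently to serum-free N2B27, keeping the feeders, both inhibitors and LIF. Good early methylation guarantees little, so she should bisulfite-sequence both regions again before injection.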